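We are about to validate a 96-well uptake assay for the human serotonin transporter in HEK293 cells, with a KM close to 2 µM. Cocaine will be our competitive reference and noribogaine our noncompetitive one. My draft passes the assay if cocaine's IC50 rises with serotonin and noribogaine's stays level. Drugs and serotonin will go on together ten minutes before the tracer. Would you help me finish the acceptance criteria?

Your noribogaine criterion could fail a working assay. The drug does depress Vmax with no visible KM change, but under your schedule you should expect its IC50 to be around three times lower at 10 µM serotonin than at 0.1 µM.

Titrate both references at those two concentrations. Prepare paired plates, one with serotonin in the preincubation and one without, holding drug preincubation at ten minutes. Treat your saturation plates in the same two ways. If noribogaine gains potency on both plates, record an uncompetitive component. If it gains only on the serotonin-pretreated plate, record that potency depends on earlier exposure. Cocaine clearly raises KM, so its competitive label stands.

Is this certain to sort out noribogaine's behavior? No. Noisy curves can blur a threefold difference, and the comparison won't prove a molecular cause. A preference for the inward-facing transporter is the likely explanation, though changes in the cells' ions or serotonin content remain possible.

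Replicate enough to resolve a threefold shift, keep the cocaine criterion, and delete the requirement that noribogaine's IC50 stay level.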